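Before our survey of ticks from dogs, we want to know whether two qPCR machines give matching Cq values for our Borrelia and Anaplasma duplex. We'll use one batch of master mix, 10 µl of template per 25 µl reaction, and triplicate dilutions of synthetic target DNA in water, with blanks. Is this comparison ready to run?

That much template catches my eye, because samples can carry substances that shut down the reaction meant to detect them. Extracts of ticks taken from hosts, even flat ones, can lose a target entirely at 10 µl. Reports conflict, so when you reach the survey, check a 2 µl volume by counting each target's failures in dozens of spiked extracts.

For that to happen, however, something from the extract must enter the well. Your templates contain only synthetic DNA and water. Run the comparison as written, keeping 10 µl, loading both machines from the same dilutions and comparing Cq values target by target.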